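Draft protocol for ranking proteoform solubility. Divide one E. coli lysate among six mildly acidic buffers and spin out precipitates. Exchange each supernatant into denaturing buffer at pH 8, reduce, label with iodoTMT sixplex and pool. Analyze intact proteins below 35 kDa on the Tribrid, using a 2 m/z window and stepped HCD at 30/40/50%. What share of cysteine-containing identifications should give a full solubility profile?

Comments. Acidity might be expected to impair labeling, but the exchange to pH 8 removes that difference.

The weak point is that identity and amount are drawn from the same activation step. If it is too gentle for the signal that reports amount, the result is a well-identified species with gaps that resemble real absence.

Here those gaps would be missing reporters, easily misread as precipitation. Intact proteoforms need considerably more energy for reporter release than for sequencing, so expect full profiles for only about a quarter, however reasonable their ratios look. Channels emptied by true precipitation could lower that further. Amend the protocol as follows.

1. Acquire two scans per precursor, with CID at 25% for identification and HCD at 80% for reporters.
2. Allow for about 30% fewer identifications and roughly doubled completeness, still only near 60%.
3. Pilot the method on untreated lysate labeled in all six channels, to see how often reporters go missing without precipitation.
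4. Build profiles only for cysteine-containing proteoforms with all six reporters, and never enter a missing channel as zero solubility.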